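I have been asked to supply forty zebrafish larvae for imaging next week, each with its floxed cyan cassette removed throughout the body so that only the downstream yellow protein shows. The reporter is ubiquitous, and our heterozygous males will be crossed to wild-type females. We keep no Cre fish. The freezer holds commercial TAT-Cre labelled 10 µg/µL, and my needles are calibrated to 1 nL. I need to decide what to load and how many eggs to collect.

My instinct is to load 50 to 100 pg, as I would for many mRNAs, but that would leave the larvae cyan. A message keeps making enzyme, whereas the protein I inject is all the embryo gets, which probably explains why it takes ten to twenty times more.

First, I fix the dose at 1 ng. This matters most, because half as much gives mainly mosaics. Toxicity becomes obvious around 10 ng, where I could lose about half the embryos. Its onset is unmapped, but if I doubt my calibration I will err towards 2 ng.

Second, I work out the mix. Dose in ng divided by volume in nL gives µg/µL, so I need 1 µg/µL. That morning I will add 1 µL of stock to 9 µL of ultrapure water on ice.

Third, I count eggs. Carriers needed equals larvae wanted divided by the product of the healthy fraction and the fully converted fraction. That product should be about two thirds, so forty larvae require about sixty carriers, or eighty with a margin. Only half the eggs carry the reporter, so I will inject 160 and keep extras for uninjected and mock-injected controls.

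Fourth, I inject into the cell at the one-cell stage. Despite the TAT tag, filling the chorion will not do the job.

Fifth, I score at four days beside the controls. Mosaics glow yellow too, so I will accept only larvae with even yellow and no cyan. If they are healthy but mostly patchy, I will double the dose. If deaths and malformations clearly exceed those in controls, I will lower it.

These expectations rest on one lot and one reporter, and true doses may be up to twice the nominal ones. With spare eggs, I will try 0.5, 1, 2 and 5 ng and keep whichever yields the most usable larvae.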